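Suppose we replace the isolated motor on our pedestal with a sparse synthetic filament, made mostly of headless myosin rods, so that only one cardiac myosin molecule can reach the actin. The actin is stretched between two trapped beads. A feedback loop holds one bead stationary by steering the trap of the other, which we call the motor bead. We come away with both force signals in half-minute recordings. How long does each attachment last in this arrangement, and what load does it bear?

Binding lowers the covariance of the beads, so begin by computing it in a sliding window. Take the shortest that separates bound from unbound values, usually 8–15 ms, and fit two Gaussians to each recording's values. Mark a candidate wherever the signal travels from the unbound mean to the bound mean and back. Place its edges at the threshold that minimizes overlap between the distributions.

Now comes the step that matters most. While feedback runs, covariance can spike, generally for less than 5 ms, although the head remains on actin. Demanding a complete return to the unbound mean does not protect you. One attachment becomes several, the detachment rate is inflated, and the earlier pieces seem weak because you subtract a baseline that is still loaded. Throwing out short pieces leaves the longer ones just as wrong.

Instead, visit every gap. Use the mean and noise of long unbound stretches nearby to define baseline force. Close the gap only if it lasts less than twice the window and motor-bead force does not come back to that baseline. With an 8 ms window, you close a 6 ms gap that stays loaded, but keep a 6 ms gap in which force relaxes, since that is release and rebinding.

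Afterward, reject events shorter than the dead time, also twice the window, and include that cutoff in your rate fits. Average motor-bead force from 2 ms after binding until 2 ms before final release. Subtract the baseline following that release. You can try a 4 ms delay, provided your instrument has relaxed by then.

Finally, plot the joined events over the force, report the fraction joined, and refit with no joining and with other gap limits, because the limit is only a rule of thumb and the spikes' cause is unsettled. Look closely near zero force, where the force test tells you nothing, and remember that a sluggish loop can hide a real release.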